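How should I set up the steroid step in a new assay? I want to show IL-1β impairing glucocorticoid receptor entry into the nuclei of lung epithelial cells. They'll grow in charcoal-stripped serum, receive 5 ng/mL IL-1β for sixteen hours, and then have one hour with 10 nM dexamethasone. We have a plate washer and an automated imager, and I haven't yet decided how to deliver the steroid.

The usual worry is that serum cortisol will activate the receptor early, but your stripped serum largely takes care of that.

The open question is the handover between two treatments, where the way you start the second decides whether the first continues. It is tempting to think that a long first treatment has finished its work, but cells may hold an altered state only while they are still being stimulated.

If you let the washer clear the wells and then dispense steroid alone, IL-1β exposure ends there. Nuclear receptor should come out near the control level, and you'd wrongly decide that the cytokine doesn't interfere.

In these cells, inhibition needs the overnight exposure together with IL-1β during the challenge. Neither produces a measurable drop separately, and the mechanism hasn't been worked out. Make up the challenge medium with both 10 nM dexamethasone and 5 ng/mL IL-1β, and expect about 70% of the steroid-only nuclear signal. On the first plates, also run overnight-only and challenge-only cytokine wells, which should stay near 100%, plus vehicle and cytokine-only controls. Put every well through the same exchange.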